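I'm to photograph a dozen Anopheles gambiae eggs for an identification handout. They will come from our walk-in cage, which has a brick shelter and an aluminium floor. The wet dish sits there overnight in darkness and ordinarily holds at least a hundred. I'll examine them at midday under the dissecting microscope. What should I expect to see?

A small collector amid a large, similar-looking surface may receive only part of the output. These females often lay on shiny floors in the dark, probably treating them as water. If I wanted yield or fecundity, I'd put the dish by the shelter and keep a dim lamp on it overnight.

That loss only misleads when the answer depends on numbers, though. I need the appearance of twelve eggs, and those left on the floor can't change the shape of those on the paper. I'll collect as usual, and expect separate, dark, boat-shaped eggs about half a millimetre long, with a float on each side.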